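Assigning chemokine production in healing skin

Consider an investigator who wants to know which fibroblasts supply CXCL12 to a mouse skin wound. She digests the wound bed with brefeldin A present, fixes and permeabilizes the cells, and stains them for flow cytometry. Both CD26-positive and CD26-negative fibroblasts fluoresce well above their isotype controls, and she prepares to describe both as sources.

Her stain also detects chemokine captured on cell surfaces, which brefeldin A leaves in place and isotype controls cannot reveal. She should stain a matched aliquot while it is intact and cold, then fix and permeabilize it. After correcting each aliquot for its own background, she subtracts this surface median from the permeabilized median for each subset. The remainder is a rough, unvalidated estimate of internal protein. Because cells can also ingest chemokine, she should call a subset a producer only when its transcript measurements support that estimate.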